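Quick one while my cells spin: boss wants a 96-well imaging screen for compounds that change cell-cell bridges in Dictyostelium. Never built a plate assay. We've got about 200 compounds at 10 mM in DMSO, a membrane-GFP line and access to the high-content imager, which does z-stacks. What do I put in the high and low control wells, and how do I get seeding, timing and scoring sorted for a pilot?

Use 10 µM latrunculin B as your high, since it induces bridges in Dictyostelium, and 50 µM cytochalasin D, which suppresses them, as your low. Include a vehicle baseline and match DMSO throughout (0.35% allows both drugs together from 10 and 20 mM stocks, respectively). Untreated bridges are rare, so screen for inhibitors with latrunculin present, using both drugs as the low.

- Seed about 30,000 cells per glass-bottom well in 100 µL low-fluorescence medium, also trying half and double. Let them settle for an hour at 22°C. These doses are for HL5, so check them in your medium.
- Image live at 20, 40 and 60 minutes with drugs present, since fixation breaks bridges. Try 40x or 60x, ten fields and 0.5 µm steps.
- Score bridges per cell, hand-checking some wells and flagging rounding, clumping and dividing pairs.

Once controls separate reproducibly (ideally Z′ above 0.5), screen in duplicate at 10 µM (1:1,000), scattering controls and skipping edge wells. Stagger dosing to match imaging order.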